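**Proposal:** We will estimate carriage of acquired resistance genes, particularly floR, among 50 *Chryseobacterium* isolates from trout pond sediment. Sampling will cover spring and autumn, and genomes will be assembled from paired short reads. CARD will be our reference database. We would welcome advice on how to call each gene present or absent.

**Review:** Such calls usually rest on an automatic threshold, and thresholds suited to well-known positives tend to drop unfamiliar ones. When gut bacteria are sorted by binding to a protein, for instance, excluding species undetected before sorting loses rare but real binders.

CARD's Resistance Gene Identifier applies bitscore cutoffs, so local variants could be dropped and carriage underestimated. In the related *Flavobacterium psychrophilum*, a full-length, 99%-identical floR can rank as Loose and go unreported. For your genus this is only a suspicion.

To settle it, run with `--include_loose` and shortlist hits at trial limits of at least 80% identity and 80–120% of reference length, checking alignment coverage. Search every assembly with ResFinder as well. Any intact Loose gene that it supports would have been missed by default, and should be counted.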